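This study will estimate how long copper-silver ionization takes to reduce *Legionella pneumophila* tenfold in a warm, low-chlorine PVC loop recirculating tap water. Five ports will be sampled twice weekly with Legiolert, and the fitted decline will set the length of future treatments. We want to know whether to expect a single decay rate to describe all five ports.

The usual analysis regresses log counts on time, which assumes that every positive well contains the target. False positives can keep one port saturated while others read truly, mimicking treatment failure. How common this is remains unknown, so differing slopes will need verification.

Before disposal, five to ten randomly selected positive wells per tray will undergo *L. pneumophila* qPCR with a spiked control. This applies to every port at baseline and all saturated, surprising or decisive trays thereafter. We will fit tray counts only for consistently confirmed ports, and use plate counts where wells fail despite an amplifying spike.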